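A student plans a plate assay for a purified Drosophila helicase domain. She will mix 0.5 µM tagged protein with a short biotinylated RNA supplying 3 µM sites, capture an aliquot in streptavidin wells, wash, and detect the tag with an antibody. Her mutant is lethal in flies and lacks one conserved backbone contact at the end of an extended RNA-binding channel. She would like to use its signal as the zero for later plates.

Question 1. What signal should she provisionally expect from the mutant?

She should begin with a signal close to wild type. In bead pulldowns, losing one contact from a long channel can leave recovery almost intact even when the mutation has strong effects in cells, as with R843C in the UPF1 helicase domain. My own view is that the remaining contacts make up for the missing one. Her plate could well behave like those beads, but laboratories do not all obtain the same result, so she needs to test the prediction.

Question 2. Would matching signals show matching affinities?

They would not. For total protein P and total RNA sites R, first calculate S = P + R + Kd. The fraction of protein bound is then [S − sqrt(S² − 4PR)] / (2P).

Suppose Kd is 0.02 µM. At her concentrations, S is 3.52 µM and about 99% of the protein is bound. Raising Kd to 0.2 µM makes S 3.7 µM, and about 93% is still bound. Both mixtures are near saturation before washing, so a tenfold change in affinity hardly registers. Any statement about affinity needs a Kd from a concentration series, for example by biolayer interferometry.

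Question 3. How should she choose the zero?

She should put wild type and mutant on one plate, using the RNA, buffer, concentrations and washes intended for later work. Each protein also needs wells without RNA. After confirming that detection is in its linear range, she should normalise each signal to the protein input and compare it with its RNA-free counterpart.

If the mutant resembles wild type and exceeds background, it retains most of its binding in this assay, and subtracting its signal would erase real binding. She should set zero with the RNA-free wells, and add the mutant as a non-binding control only if it reads the same as they do.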